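Macrophages hand much of their exported cholesterol to human serum through the transporter ABCA1. Assume the same share for mouse serum and you overestimate it severalfold, possibly because mouse serum offers less of the transporter's preferred acceptor.

Likewise, simple esters hydrolyse ten times more slowly for each unit that an alkaline pH falls. Applied to certain amine-bearing polymers, this rule promises far too much protection, probably because neighbouring amines alter local conditions. Both numbers carry the properties of their source.

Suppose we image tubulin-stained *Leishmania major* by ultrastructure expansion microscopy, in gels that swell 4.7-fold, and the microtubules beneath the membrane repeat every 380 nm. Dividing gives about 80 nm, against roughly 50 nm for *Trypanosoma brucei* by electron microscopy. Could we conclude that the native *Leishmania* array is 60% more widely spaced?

The divisor comes from one material and is applied to another, making the second seem to behave like the first. The gel corresponds to the human serum or simple ester. If the array expands more than the gel, the excess will masquerade as a species difference.

That is only a suspicion in *Leishmania*, but the *T. brucei* array does repeat at about 300 nm, apparently sixfold expanded, while gel, cell length and axonemes indicate about 4.7. Composition is probably responsible, so sixfold cannot be borrowed either.

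Withhold the conclusion. Fourier-transform about ten flat patches, searching broadly before narrowing any window, and confirm that the chosen band reconstructs the stripes. Obtain the native *Leishmania* spacing by electron microscopy, compare species on that basis, and report measured period divided by native spacing alongside the gel factor.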